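See one fluorescent marker in a cell given four plasmids, and you might hastily count it as expressing all four. Many such cells don't, for reasons still unknown, even when they take up plenty of DNA. Counting them makes the output of a fully equipped cell look too small.

Now take a mouse heart shortly after a heart attack. A reporter for fibroblast activation lights up mostly the right cells, yet misses most of the activated population, probably because it lags. The "negative" fraction is contaminated, and differences shrink. The mechanisms needn't match, but each time a convincing signal is mistaken for full coverage.

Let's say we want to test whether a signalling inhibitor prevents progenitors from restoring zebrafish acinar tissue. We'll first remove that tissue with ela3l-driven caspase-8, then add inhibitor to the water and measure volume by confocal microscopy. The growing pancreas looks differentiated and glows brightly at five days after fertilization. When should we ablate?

Again we're tempted to let a signal speak for everybody. The bright pancreas is our single plasmid marker, and immature acinar cells are probably our lagging fibroblasts, expressing the transgene too late to be killed. Treat on days five to seven and about 6% of the tissue remains to regrow. An inhibitor that really blocks progenitors could then look useless.

So go by the fall in developmental proliferation, which comes at about day seven. Give 5 µM AP20187 from day seven to day nine, and loss is virtually complete. Sample every two days, each time after 48 hours of EdU, checking that dividing acinar cells stay nearly absent for four days. Then test your inhibitor against the delayed recovery, which apparently comes from ela3l-negative progenitors.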